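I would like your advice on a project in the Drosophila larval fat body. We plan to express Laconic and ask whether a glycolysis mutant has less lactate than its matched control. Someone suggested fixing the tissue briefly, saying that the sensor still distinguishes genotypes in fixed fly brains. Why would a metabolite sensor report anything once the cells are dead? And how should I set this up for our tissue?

Why the signal survives is unsettled. The effect itself is clear: in adult male mushroom bodies, Laconic and Pyronic report genotype differences after brief cold fixation. Assuming that fixation erases them can commit you to live imaging you do not need. Fat body lies outside what is established, so begin with a bath test.

1. Dissect fresh Laconic fat bodies and bathe them for 20 minutes in PBS containing either 0 or 40 mM L-lactate.

2. Fix both sets in ice-cold 4% paraformaldehyde, using one duration between 30 and 45 minutes. Mount and image the same day.

3. Excite at 458 nm. Acquire the donor at 480–500 nm, the acceptor at 525–545 nm and autofluorescence at 595–615 nm simultaneously.

4. Correct for background and autofluorescence by linear unmixing. Average YFP/CFP over a consistently chosen region in one 1 μm slice. The sensor loses FRET on binding lactate, so a lower ratio means more lactate.

5. For the genotype comparison, dissect mutants and background-matched controls in plain PBS and repeat steps 2 to 4. Take most care to keep dissection time, temperature and fixation the same across genotypes. A mutant with less lactate should have the higher ratio.

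6. Guard against a uniform optical artifact by including Pyronic samples and, if you have one, a sensor-expressing region poor in lactate dehydrogenase.

Describe the outcome as a relative difference in fixed tissue. The lactate might have been present at rest or might form under the stress of dissection and early fixation, so calling it a resting difference would take a matching result in living larvae.

Run the bath test first, expecting 40 mM lactate to lower YFP/CFP. If it does not, image the fat bodies live. If it does, go straight to step 5 and compare your mutant and control fixed.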